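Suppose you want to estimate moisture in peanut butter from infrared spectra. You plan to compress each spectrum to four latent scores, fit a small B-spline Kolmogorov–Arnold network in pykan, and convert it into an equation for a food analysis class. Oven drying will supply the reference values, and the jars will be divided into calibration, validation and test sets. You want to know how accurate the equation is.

**1. What could a single seeded run get wrong?**

It could pass off a lucky or unlucky equation as typical. On tahini spectra with pykan 0.2.8, identical reruns at one seed can yield excellent or useless equations while the network's R² stays the same. Whether peanut butter behaves this way is something your own repeats must show.

**2. How should you arrange those repeats?**

Use ten seeds, and run three of them about six times each, including the seed you will report. Save each equation at once. Give the within-seed and across-seed spreads separately, and count the failures.

**3. Which equation should the class receive?**

On the validation jars, calculate R² against oven moisture and fidelity to the network, 1 − Σ(e − n)²/Σ(n − mean(n))², where e and n are the equation's and network's predictions. Discard equations with fidelity below 0.5, and choose on both scores before opening the test set. If the repeats agree, report that agreement with your choice. If they differ, hand out the saved equation and tell the class to use that copy instead of regenerating it.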